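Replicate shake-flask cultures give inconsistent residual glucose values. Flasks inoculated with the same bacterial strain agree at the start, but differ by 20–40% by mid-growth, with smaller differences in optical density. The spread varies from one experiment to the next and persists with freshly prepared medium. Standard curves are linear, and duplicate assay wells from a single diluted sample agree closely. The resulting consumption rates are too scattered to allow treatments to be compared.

My best bet is variation introduced during sampling or dilution. Duplicate wells from one dilution only show that the final assay step is precise. Cells keep consuming glucose while samples wait, and small transfers or unmixed thawed samples add further error. Filter each sample immediately through 0.2 µm, or spin it cold and remove the supernatant at once. Vortex after thawing, and dilute using at least 50 µL per transfer.

Next most likely is a real difference in aeration. This can affect glucose more than optical density, because oxygen supply changes how much is converted to products such as acetate or gluconate. Use identical flasks and closures, fill to 10% of their volume, shake at 200 to 250 rpm, and keep sampling stops brief.

The third possibility is small differences in lag or inoculum, which residual glucose magnifies. From a 10 g/L start, consuming 7 versus 7.7 g/L is only a 10% difference, yet leaves 3 versus 2.3 g/L. Inoculate one batch of medium from an exponential preculture, then split it between flasks. Try plotting your existing glucose values against optical density first, since if the flasks fall on one line, timing explains the spread.

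To separate the causes in one run, take three separate samples from each of three flasks at mid-growth. Filter two immediately and leave the third for 15 minutes before filtering. Make two independent dilutions of each and assay everything on one plate. Disagreement between dilutions indicates pipetting or mixing, while disagreement between immediate samples, or a drop in the delayed one, indicates handling. If only the flasks differ, the variation is in the cultures, so check their pH and swap shaker positions next time.

For treatment comparisons, fit glucose against biomass over five or more exponential time points, and multiply the slope's magnitude by growth rate to get specific uptake. If your strain is a Pseudomonas, Burkholderia or relative, also measure gluconate and any 2-ketogluconate and fit their molar sum with glucose, since much of the lost glucose may still be in the medium as these acids. If scatter remains, use four or more flasks per treatment and compare treatments within each experiment.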